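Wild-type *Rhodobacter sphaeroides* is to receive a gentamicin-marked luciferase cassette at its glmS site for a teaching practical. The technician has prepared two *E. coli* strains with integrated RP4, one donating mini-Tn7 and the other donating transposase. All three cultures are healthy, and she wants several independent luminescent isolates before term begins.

**1. Will mixing these three cultures suffice?**

It may not. In this recipient, the cross can yield no colonies despite both donors carrying RP4.

**2. What should she add?**

She should add a counterselectable pEVS104 helper strain, using as much as the transposon donor. Although apparently redundant, it recovers integrants.

**3. How can she get substantially more?**

She can pre-express tnsABCD from pBBR1 in the recipient, mate in the transposon, then cure the plasmid through unselected growth. Both remedies rest on limited evidence, so she should compare colony counts.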